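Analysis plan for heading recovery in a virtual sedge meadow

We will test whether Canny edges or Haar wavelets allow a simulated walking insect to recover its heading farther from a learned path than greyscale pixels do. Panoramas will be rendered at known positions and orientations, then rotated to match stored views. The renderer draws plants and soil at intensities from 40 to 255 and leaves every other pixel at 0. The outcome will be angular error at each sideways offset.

The natural first choice is to compare each encoding with the greyscale images as rendered, and we will do that. This comparison can mislead when images contain bright sky. In level, unobstructed views of simulated tussocks at 1°/px, zeroing the sky alone raises pixels from about the worst encoding to the standard of edges. Our renderer, however, already leaves everything except plants and soil at zero. A sky-zeroed copy would be identical to the original, so the rendered images already supply that baseline.

The analysis will proceed as follows.

1. We will prepare stored and displaced panoramas at 0.5, 1, 2 and 4°/px, using the same processing for both.

2. From each panorama we will derive greyscale values, a Canny edge map and first-level Haar detail magnitudes. Vertical and horizontal details will be scored separately, because the better orientation depends on resolution.

3. The estimated heading will be the rotation that minimises the summed squared difference from the stored view. Error will be the smaller angle between the estimated and true headings.

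4. Errors above 22.5° will count as failures. Each encoding's working range will be the sideways offset at which failures reach 10% of locations.

5. We will begin with level, clear views, and then introduce 5° and 10° of pitch, the same amounts of roll, and an obstruction. These conditions will be reported separately, since they can favour different encodings.

The methods section will state that the background is zero, so that readers know what the pixel results represent. Each table will contain one greyscale column alongside the edge and wavelet columns. Wherever an encoding has a greater working range than the rendered greyscale at the same resolution and under the same condition, we will conclude that it improves on that baseline.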